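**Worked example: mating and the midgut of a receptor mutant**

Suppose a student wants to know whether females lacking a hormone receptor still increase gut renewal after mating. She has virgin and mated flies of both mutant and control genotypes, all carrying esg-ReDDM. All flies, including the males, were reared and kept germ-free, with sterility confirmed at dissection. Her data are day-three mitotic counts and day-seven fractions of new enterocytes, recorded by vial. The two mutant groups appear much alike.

Similar values in virgin and mated females deserve a moment's thought about the baseline. In conventional cultures, virgin vials may acquire a microbial film, probably because no larvae disturb the food. The resulting stress stimulates intestinal stem cells and can conceal a response to mating. Where film occurs, it should be suppressed in both groups before a null is accepted.

This student's flies were germ-free to the end of the experiment. There were no microbes to form a film, so she needs neither additional preservative nor a repeat under different husbandry. The standard analysis is appropriate.

1. Define the smallest mating effect that would matter biologically, before calculating any estimates.
2. Average the measurements within each vial. Flies housed together share an environment, so the number of vials is the sample size.
3. Plot the absolute values for all four groups. A ratio alone would hide any effect of the mutation on resting renewal.
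4. For each genotype, divide the mean of the mated vials by the mean of the virgin vials. Obtain a 95% confidence interval, for example by resampling whole vials within groups. Treat mitoses and cumulative replacement separately.
5. Confirm that the mutants mated, using observed copulation or progeny. Check also that the control genotype responded, which shows that the assay and sampling times could reveal an effect.
6. Divide the mutant ratio by the control ratio and calculate an interval for that quantity too. A significant response in one genotype and a nonsignificant response in the other does not itself establish that they differ.

If the controls respond, the mutant response is demonstrably smaller, and its interval excludes a meaningful increase, she can conclude that the mutants lack an appreciable response under these germ-free conditions. If the intervals are wide, the question remains open, and more independent vials are the appropriate remedy.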